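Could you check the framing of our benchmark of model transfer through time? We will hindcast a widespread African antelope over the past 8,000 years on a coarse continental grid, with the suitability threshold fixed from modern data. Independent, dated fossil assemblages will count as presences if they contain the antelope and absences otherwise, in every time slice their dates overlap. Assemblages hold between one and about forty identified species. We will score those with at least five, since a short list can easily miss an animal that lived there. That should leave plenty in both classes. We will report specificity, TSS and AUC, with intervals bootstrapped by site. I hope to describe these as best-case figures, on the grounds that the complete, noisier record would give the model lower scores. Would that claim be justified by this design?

Your claim needs the excluded assemblages to lower the scores when they are put back, and some of them would. A short list from good habitat can miss the antelope by chance, so a correct prediction of suitability gets counted as an error. Removing such lists helps the model, as you intend.

But why is a list short? Sometimes little was excavated or preserved, and sometimes few species lived there. In Africa, species-poor assemblages may come disproportionately from very arid places, where your antelope really was absent and the model readily predicts as much. Your cutoff would remove those easy successes, leaving absences from richer communities whose climates look much like those of the presences.

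Suppose you retain 100 absences and the model gets 60 right. If another 100 were excluded, mostly from deserts, and it gets 90 of those right, specificity in the complete record rises from 0.60 to 0.75. If they are mostly poor samples from savanna and it gets only 30 right, specificity falls to 0.45. At unchanged sensitivity TSS moves by the same amount, and AUC would tend to follow. A widespread species offers many chances for missed detections, but a continental record also spans a great deal of desert, so I cannot tell which case is nearer yours.

The rest of the design does not decide it. Fixing the threshold from modern data prevents tuning to the fossils, and bootstrapping by site respects repeated use of a locality, but neither says anything about omitted sites. Having plenty in both classes gives precision only for the records retained. Coarse cells and broad dates also leave mismatches in the filtered set, so its scores are no natural ceiling.

I would keep the cutoff, which is defensible, and drop the words “best-case”. Describe the figures as performance on assemblages with at least five identified species, and report the same metrics for the complete record beside them. You already have the data to show which way the difference goes.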